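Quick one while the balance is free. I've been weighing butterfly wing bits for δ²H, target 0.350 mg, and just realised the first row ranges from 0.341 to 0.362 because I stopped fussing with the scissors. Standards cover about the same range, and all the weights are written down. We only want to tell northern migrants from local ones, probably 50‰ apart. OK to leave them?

Yes, leave them. You're within about 3.5% of target and your standards cover the same range, so any size effect will be negligible beside a 50‰ difference.

Carry on with the same tolerance for the remaining rows. Your care is better spent cutting from the same part of each wing and folding the capsules tightly enough that they won't snag in the autosampler.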